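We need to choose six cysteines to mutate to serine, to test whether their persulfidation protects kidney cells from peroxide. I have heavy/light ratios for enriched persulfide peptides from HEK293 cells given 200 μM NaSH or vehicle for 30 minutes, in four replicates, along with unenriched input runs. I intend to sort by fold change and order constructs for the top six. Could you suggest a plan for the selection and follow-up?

Hold the order until you know that anything was induced. A pulse like yours can leave practically all sites unchanged, even when polysulfide or prolonged slow-donor treatment would raise most. Sorting would then give you six constructs chosen by noise.

First, divide each cysteine peptide's treated/vehicle ratio by the input's median non-cysteine ratio. Require three quantified replicates, a 1.3-fold increase, and p ≤ 0.05 in a one-sample t-test of log ratios. If only a few pass, insist on multiple-testing correction.

Next, run a small experiment with vehicle, NaSH, and Na₂S₄, using 200 μM of each donor for 30 minutes. You need this local test because results conflict across labs. Sulfide salts can elevate overall persulfidation in other cells treated for 1 to 24 hours, and explanations for the difference are untested.

If neither donor shifts the ratios, troubleshoot the assay. If only Na₂S₄ does, either optimize sulfide exposure or choose mutants from replicated Na₂S₄ data, calling those sites polysulfide-susceptible. Use the validated treatment in the peroxide experiments too. NaSH might still protect through rare sites or other mechanisms.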